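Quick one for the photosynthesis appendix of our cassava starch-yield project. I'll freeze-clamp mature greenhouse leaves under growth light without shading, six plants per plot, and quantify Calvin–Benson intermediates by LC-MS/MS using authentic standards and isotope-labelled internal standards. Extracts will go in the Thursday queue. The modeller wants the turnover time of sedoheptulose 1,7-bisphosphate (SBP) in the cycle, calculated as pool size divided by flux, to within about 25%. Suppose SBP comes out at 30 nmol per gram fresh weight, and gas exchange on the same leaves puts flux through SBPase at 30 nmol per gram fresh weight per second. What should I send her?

Dividing 30 by 30 gives us one second, and the measurements behind it look sound. Clamping under growth light protects a pool that would shift with a moment's shade, and labelled standards cover ion suppression and, if added at extraction, losses while we wait for Thursday. The flux is already expressed through SBPase, so we have no further stoichiometric correction to make.

What we haven't established is that the SBP we extract is the SBP that cycles. The mass spectrometer counts every molecule in the leaf, whereas the flux belongs to photosynthesising chloroplasts. Could much of it sit elsewhere? Enzyme-bound SBP probably exchanges quickly enough to count as active. But aldolase can also make SBP from erythrose 4-phosphate and dihydroxyacetone phosphate outside the chloroplast, where there is no SBPase to clear it. A mature cassava leaf has cytosol, vacuoles, veins and laticifers in which a slow pool might accumulate with almost no flux.

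We can't dismiss that on size, because the whole pool is so small. If just 6 of our 30 nmol were idle, the true time would be 0.8 seconds and we would already be 25% high. If half were idle, we would be out twofold. Six plants could agree beautifully and all share that bias.

Telling the pools apart takes label delivered through photosynthesis. Cycling SBP should approach the enrichment of ribulose bisphosphate within minutes, while an idle pool would linger as wholly unlabelled molecules. We only need that fraction, so we needn't resolve one-second kinetics.

Let's send her one second as a whole-leaf upper estimate, not yet good to 25%. Inactive SBP is unproven here, but too plausible to ignore. Before she fixes the parameter, we should feed matched leaves ¹³CO₂ under growth conditions over about twenty minutes, then multiply the one second by SBP's plateau labelled fraction relative to that of ribulose bisphosphate.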